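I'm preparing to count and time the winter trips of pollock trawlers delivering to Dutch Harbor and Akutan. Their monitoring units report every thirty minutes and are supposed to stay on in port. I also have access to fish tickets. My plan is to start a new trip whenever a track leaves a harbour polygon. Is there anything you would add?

Search for unrecorded port calls first, combining distance from port, speed and time between positions, with thresholds tuned for each harbour. About one pollock trip in eight can lack an in-port record at one end, probably mainly through transmission gaps. Polygons then miss some calls, and merged trips can look more than twice as long.

The approach generally matches observer durations fleet-wide, though it hasn't been tested against polygons alone. Fill missing end ports from date-checked fish tickets, add travel time to and from the dock, and then count and time your trips.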